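A planetary scientist would naturally assume that every salty ice grain gets classified as salty. But a spacecraft's dust analyser sometimes starts recording too late to catch sodium, and phosphate-rich grains, without the backup peaks of other salts, are then probably overlooked. When a requirement fails unevenly among types, their proportions become distorted.

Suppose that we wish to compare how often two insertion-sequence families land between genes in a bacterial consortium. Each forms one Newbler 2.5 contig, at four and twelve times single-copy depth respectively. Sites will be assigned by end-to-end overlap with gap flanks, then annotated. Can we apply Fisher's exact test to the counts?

These counts also pass through a rigid definition, which will erase real members unable to satisfy it. Here sites replace grains, and a matching terminus replaces sodium. A collapsed repeat's tip often belongs to a single locus, disqualifying its other sites. Either family could shrink to one site or none, concealing any difference in preference.

Recover the sites before testing. Align the kilobase beside each gap locally to the contigs, and accept correctly oriented overlaps into the gap above roughly 95% identity, even where the repeat tip mismatches. Inspect and trim that tip, retaining the unique flank so that the right neighbour is annotated. Merge each overlap once, and compare site totals with the depth estimates.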